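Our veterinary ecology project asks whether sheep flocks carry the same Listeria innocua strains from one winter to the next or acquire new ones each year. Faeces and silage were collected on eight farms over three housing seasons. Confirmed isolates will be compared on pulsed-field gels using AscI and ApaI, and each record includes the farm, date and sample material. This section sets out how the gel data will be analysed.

Conventional two-enzyme typing accepts an isolate only when both digests are readable, which assumes that failures are scattered among strains. In L. innocua, ApaI failure can affect every member of a clone despite good AscI patterns. A flock's main long-term strain could thus vanish, exaggerating turnover and diversity. Evidence for this is limited to a few food plants, so we will estimate its extent on our farms.

1. Inclusion. The overriding rule is that every confirmed isolate with an acceptable AscI profile stays in the dataset. Groups of indistinguishable profiles will be identified from AscI alone, using Dice coefficients, UPGMA and a position tolerance of 1.5%.

2. Retesting. An isolate lacking an ApaI profile will receive one repeat from a newly made plug, accompanied by a strain known to digest with ApaI. The XbaI size marker cannot serve this purpose. We will correct the run if the control fails, and question the plug if neither enzyme works.

3. Scoring. With a working control and an AscI-digestible plug, a second failure will be entered as "ApaI non-typeable", and retesting will end.

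4. Naming. Pulsotypes will pair the AscI group with the ApaI pattern or non-typeable status. Untested isolates will have a separate code. Typeable and non-typeable members of an AscI group will be flagged as possibly related. Isolate counts will be reconciled before and after any combined software analysis.

5. Confirmation. Common failure is insufficient proof of identity, so representatives spanning farms and winters will be genome sequenced. Multilocus sequence typing is the fallback, although it may separate fewer strains than AscI.

6. Outcome. Carry-over will mean recovery on one farm in successive winters, at least six months apart. Single-enzyme calls will be marked, and renewed exposure through silage will be considered as an explanation.

7. Audit. Failures will be cross-tabulated by AscI group and run to distinguish likely strain properties from technical faults. We will recalculate carry-over using only AscI and explain each type lost from the main result.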